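Dear colleague,

A hyaluronic acid gel under a mouse's skin disappears almost on schedule when antibodies remove nearly all the neutrophils from the blood. Yet it persists if these immune cells and their relatives cannot make oxidants. Possibly the few that evade the antibodies are enough to destroy it.

Something similar happens when a drug-triggered death gene is used to kill the digestive cells of a fast-growing zebrafish pancreas. A remnant survives, probably because immature cells had not yet switched the gene on, and its regrowth disguises the injury. Both treatments look feebler for what they leave behind. That brings me to your plan.

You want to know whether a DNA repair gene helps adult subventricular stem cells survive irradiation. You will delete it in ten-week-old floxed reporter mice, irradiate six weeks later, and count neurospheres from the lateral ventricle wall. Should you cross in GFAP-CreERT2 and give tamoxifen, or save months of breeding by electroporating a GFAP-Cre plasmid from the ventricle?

Your count includes every cell able to grow, whether or not the deletion reached it, and cells that were passed over will perform as usual. Cre is your antibody or death gene, and stem cells with the gene intact are your survivors. If they supply the spheres, you could dismiss a gene that matters.

With electroporation, they supply essentially all of them in unirradiated mice, and would probably do so in yours too. It mostly labels the ependymal layer lining the ventricle, probably because the route decides which cells get DNA. Those cells make a few neurons in the animal, but only transient clusters of 5–10 cells in culture. Better timing helps in the fish, whereas here even an eight-week wait does not.

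So make the cross and give tamoxifen, accepting that deeper astrocytes will recombine too. Pilot about three mice, fix a sphere size threshold beforehand, and passage the labelled spheres to confirm self-renewal before you irradiate a full cohort.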